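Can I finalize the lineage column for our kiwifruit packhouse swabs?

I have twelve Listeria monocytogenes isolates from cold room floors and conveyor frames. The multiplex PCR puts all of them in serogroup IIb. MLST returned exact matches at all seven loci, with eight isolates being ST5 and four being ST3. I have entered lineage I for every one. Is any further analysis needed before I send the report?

Best answer: Lineage I is right, and you can send the report.

A IIb result deserves a second look when it comes with a novel sequence type, especially one that differs from all known types at two or more loci. Some lineage III strains carry the IIb marker, ORF2819, and that lineage can be common in fruit packing facilities. Such an isolate has to be placed on a sequence tree with references from all four lineages before you name its lineage.

Your isolates, however, are exact matches to ST5 and ST3. Both are long-established lineage I types, belonging to clonal complexes CC5 and CC3, and IIb is the expected PCR pattern for each. Their positions in the phylogeny are already known, so a new tree or genome sequencing would add nothing to the lineage call. Finding them in a packhouse does not change that.

Report eight isolates as "lineage I, CC5, ST5, PCR serogroup IIb" and four as "lineage I, CC3, ST3, PCR serogroup IIb."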